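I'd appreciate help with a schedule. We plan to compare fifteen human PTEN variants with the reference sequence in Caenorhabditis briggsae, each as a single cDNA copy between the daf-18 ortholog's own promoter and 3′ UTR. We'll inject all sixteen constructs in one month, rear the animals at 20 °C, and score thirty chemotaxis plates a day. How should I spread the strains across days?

Every comparison in that calendar rests on one untested baseline. Foreign coding sequences aren't guaranteed adequate expression from a host's regulatory DNA, and when the reference does nothing, harmful and harmless changes look alike however you replicate them.

In C. elegans, PTEN arranged your way is transcribed but behaves as a null, possibly through low protein levels. For C. briggsae that is only a suspicion, but you'd be staking sixteen strains on it.

Schedule a reference-only pilot first. Alongside your design, build the full layout that rescues in C. elegans: native promoter, GFP::T2A, PTEN, unc-54 3′ UTR and a retained downstream selection cassette. Assay both with wild type and a matched null. Make variants only in a layout that beats the null by much more than plate variation, then run them in batches with reference, wild type and null every day.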